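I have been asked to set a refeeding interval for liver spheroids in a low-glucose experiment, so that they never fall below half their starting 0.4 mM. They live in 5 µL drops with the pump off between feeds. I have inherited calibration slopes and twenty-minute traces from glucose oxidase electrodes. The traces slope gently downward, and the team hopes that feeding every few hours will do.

My interval depends on the true depletion rate, and extrapolating these traces could starve the cultures. The electrodes respond to hydrogen peroxide, which can collect between feeds and prop up the current while glucose disappears.

First I need to learn whether that happens here. I will run a full interval with an enzyme-free, hydrogel-coated electrode in every drop, leaving some drops without tissue. If those electrodes stay quiet and the empty drops read correctly once evaporation is included, I can use the slopes.

If peroxide is substantial, I need hours of recording, because twenty minutes will hardly separate two decays. I will estimate volume V from drop height and multiply background-subtracted current by V/V0. Then I will fit a·exp(−kP·t) + c·exp(−kt). A stopped-flow run containing only peroxide identifies the clearance constant kP, leaving k for glucose.

Concentration follows C/C0 = exp(−kt)·V0/V, so I must feed before roughly ln(2)/k. I want total k here, since the sensor consumes glucose too.

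Support for this first-order model is thin. Before circulating a schedule, I will assay drops collected at the proposed feeding time.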